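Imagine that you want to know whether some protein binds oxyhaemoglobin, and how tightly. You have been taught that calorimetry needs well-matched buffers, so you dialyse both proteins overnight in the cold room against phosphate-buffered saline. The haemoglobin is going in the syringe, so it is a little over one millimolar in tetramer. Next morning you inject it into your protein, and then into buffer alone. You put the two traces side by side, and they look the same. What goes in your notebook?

Write "does not bind", and you may have dismissed a perfectly good micromolar interaction. Think about what happened overnight. Oxyhaemoglobin generates superoxide and peroxide as it autoxidises, and you had a great deal of it with no reductant present. Even at four degrees, the proteins can come out unable to interact, probably because their contact residues have been oxidised. The spectrum can still look fine, since it tells you only about the haem.

So begin with fresh proteins, because you may be unable to repair these. Dialyse them cold overnight as before, but put fresh one millimolar β-mercaptoethanol in the buffer. That is seventy microlitres per litre, and it is the thing to remember from today.

Use that dialysate for every dilution. At twenty-five degrees, inject 1.3 millimolar tetramer, two microlitres at a time, into 130 to 200 micromolar partner. Then subtract an entire titration into dialysate, because tetramers falling apart into dimers give a heat signal too. With one partner per dimer, your fit should give half a tetramer per partner.

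You can also avoid that concentrated overnight wait altogether. Gel-filter both proteins into the same buffer, and straight away inject 600 to 800 micromolar partner, if it is soluble enough, into 20 to 40 micromolar haemoglobin. Subtract a partner-into-buffer blank. This makes a good cross-check, and without reductant it is your first choice for a partner that needs its disulphides, such as haptoglobin.

Now, the evidence here is thin, and the mechanism is an inference. Test it yourselves with a known binder. If that binds your protected haemoglobin and ignores the original, you know that handling was responsible.

And what if properly handled samples still give a flat trace? That is when you change the temperature, in case the enthalpy is near zero, and look for weak binding by pull-down or NMR.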